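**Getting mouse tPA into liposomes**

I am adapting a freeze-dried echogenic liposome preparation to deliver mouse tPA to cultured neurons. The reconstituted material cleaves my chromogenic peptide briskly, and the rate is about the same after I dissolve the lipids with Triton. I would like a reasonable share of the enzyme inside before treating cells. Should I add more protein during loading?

You may already have enough. Enclosed tPA can cleave small peptides in these liposomes, so lysis may reveal nothing extra. Incubate intact particles for five minutes with a two- to fourfold molar excess of active PAI-1, which inhibits only accessible enzyme. The surviving activity is your answer: **percent enclosed = 100 × rate with PAI-1/rate without it**. Findings are mixed across labs, so verify this with your mouse enzyme. Free tPA should be almost fully inhibited, extra inhibitor should change nothing, and adding 0.5% Triton before PAI-1 should nearly abolish the signal.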